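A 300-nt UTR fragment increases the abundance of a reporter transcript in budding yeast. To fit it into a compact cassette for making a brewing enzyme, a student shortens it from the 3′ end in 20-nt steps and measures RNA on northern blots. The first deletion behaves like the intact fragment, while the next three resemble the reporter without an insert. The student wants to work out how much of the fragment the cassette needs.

The usual rule places the boundary just before the first failure, but it assumes that missing sequence is the only cause of failure.

Model the RNA level as S = B + (F − B) × C × P. Here B is the no-insert level and F is the full-length level. C is 1 if the core is intact and 0 otherwise, and P describes how well the core works in its new surroundings, relative to full length.

Rearranging gives (S − B)/(F − B) = C × P.

A value clearly above control scatter requires C = 1. Zero allows either C = 0 or P = 0. A remnant of a dispensable hairpin could pair with the core and hold P near zero across successive cuts. Removing that remnant would restore P, so only active constructs establish what can go.

Therefore, predict the fold and place several cuts 5–10 nt apart beyond each whole domain. Choose the shortest reproducibly active construct, and stop when deeper cuts, including removal of the next domain, remain inactive. The model does not say how often recovery occurs, and evidence is sparse. Without recovery, keep the original boundary.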